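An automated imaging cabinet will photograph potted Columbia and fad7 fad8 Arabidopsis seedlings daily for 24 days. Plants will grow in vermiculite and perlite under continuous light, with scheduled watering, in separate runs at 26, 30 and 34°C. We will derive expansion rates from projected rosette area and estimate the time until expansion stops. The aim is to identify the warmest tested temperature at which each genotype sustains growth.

The 34°C run will default to at least 80% relative humidity. Above about 32°C, these plants need roughly that level for weeks of growth, a requirement supported only by growers' experience. Daily images can show when expansion stops, but cannot show that heat alone stopped it. Arrest at ordinary humidity will therefore not, by itself, be reported as a thermal limit.

Sensors at rosette height will record temperature and humidity, and the cooler runs will be matched for vapor pressure deficit, so that the air has equal drying power throughout.

If the cabinet needs a costly upgrade, a few seedlings of both genotypes will first spend 24 days at 34°C under each of three conditions: ordinary air with normal watering, ordinary air with sub-irrigation, and humid air with normal watering. We will record their temperatures and count new leaves. If all grow equally well, we will skip the upgrade. If sub-irrigation restores growth, we will change the watering, and if none grows, we will lower the temperature. If only humidified plants grow, we will upgrade.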